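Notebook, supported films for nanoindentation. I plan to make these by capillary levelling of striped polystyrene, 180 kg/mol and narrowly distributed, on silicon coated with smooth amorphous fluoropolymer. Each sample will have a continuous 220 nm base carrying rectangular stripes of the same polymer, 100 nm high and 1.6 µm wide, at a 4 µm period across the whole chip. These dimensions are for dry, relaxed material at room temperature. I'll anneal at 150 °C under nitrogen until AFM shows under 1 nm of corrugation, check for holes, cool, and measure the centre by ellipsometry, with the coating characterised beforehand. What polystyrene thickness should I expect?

The stripes cover 1.6 of every 4 µm, or 40% of the surface, so spreading their 100 nm height evenly adds 40 nm to the 220 nm base. That gives 260 nm, provided the polymer keeps its volume and remains a continuous film where I measure it.

Dewetting is the obvious worry, since polystyrene doesn't wet a fluoropolymer and will be molten at 150 °C. But the thinnest regions start at 220 nm, where van der Waals forces are far too weak to amplify surface ripples on any relevant timescale, and levelling only thickens them. Dust could nucleate isolated holes, which my planned inspection would catch. Any retraction at the chip edge should stay far from the centre, and because the pattern covers the whole chip, there is no unpatterned region for the extra material to drain into.

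Could the surface look flat without the material having redistributed as I assume? The base and stripes are the same polymer, so there is no buried composition pattern to survive, and flow only has to cover about 2 µm. Taking a viscosity of order a million pascal seconds and a surface tension near 30 mN/m, I estimate a decay time of tens of minutes, so levelling should take hours. Slip on the coating would speed that up without altering the final mean height. Corrugation below 1 nm is then a sound endpoint.

Nor do I see a route to an appreciable volume change. The starting dimensions are for dry, relaxed material, chains of 180 kg/mol won't evaporate, and degradation under nitrogen at this temperature should be negligible. Thermal expansion reverses on cooling, apart from a small dependence of glass density on cooling rate, worth perhaps a nanometre. With the coating already characterised, ellipsometry should separate it readily from the higher-index polystyrene.

I expect 260 nm of polystyrene, and I'm confident of that to within a few nanometres if the starting dimensions are accurate. I'll run the anneal as planned.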